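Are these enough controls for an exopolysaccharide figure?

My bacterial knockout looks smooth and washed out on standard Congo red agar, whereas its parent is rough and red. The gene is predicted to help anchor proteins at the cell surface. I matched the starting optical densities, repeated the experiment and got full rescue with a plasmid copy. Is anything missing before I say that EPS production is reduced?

The surface-anchoring role stands out, because a disturbed envelope can make ordinary Congo red concentrations inhibitory. Your knockout could look washed out through poor growth alone. Matching inocula cannot prevent this, and the plasmid would rescue either defect.

Run triplicate dilution series and compare the strains' plating efficiencies, meaning CFU/mL with Congo red divided by CFU/mL without it. Then check EPS on separate calcofluor white and trypan blue plates, including a known nonproducer. Claim reduced EPS only if those stains are also weaker where the knockout grows as well as its parent.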